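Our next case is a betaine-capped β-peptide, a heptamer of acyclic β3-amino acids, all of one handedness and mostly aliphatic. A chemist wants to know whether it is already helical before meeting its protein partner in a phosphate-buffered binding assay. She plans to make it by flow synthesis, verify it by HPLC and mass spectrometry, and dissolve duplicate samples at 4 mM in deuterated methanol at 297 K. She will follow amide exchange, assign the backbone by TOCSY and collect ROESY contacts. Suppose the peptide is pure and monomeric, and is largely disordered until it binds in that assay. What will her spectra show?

Let's ask why methanol is the customary solvent here. It dissolves short β-peptides and shows off their folds, because it competes less than water for backbone hydrogen bonds. Using it to answer her question assumes that the peptide has the same conformation in both solvents.

We might trust that for a backbone locked by cyclic residues or stabilised by side-chain salt bridges. Ours is acyclic and mostly aliphatic, and one betaine cap supplies no comparable restraint. Homochiral β3-peptides of this kind readily form the 14-helix in methanol with only six or seven residues, while often losing most of it in water. The solvent effect is thus large enough to reverse our answer, even with pure, monomeric material.

So we should expect her spectra to show a helix despite the disorder in buffer. TOCSY should resolve well-dispersed amides, central amides should exchange slowly, and ROESY should show contacts from NH(i) to CβH(i+2) and CβH(i+3), and from CαH(i) to CβH(i+3), with frayed ends. She would need CD3OH to retain the amide signals and CD3OD to follow exchange.

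Concluding that it is prefolded for binding would be wrong. She should repeat the NMR in assay buffer with 10% D2O, supported by circular dichroism across a methanol-to-buffer series. There we expect those helical contacts to weaken or vanish.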